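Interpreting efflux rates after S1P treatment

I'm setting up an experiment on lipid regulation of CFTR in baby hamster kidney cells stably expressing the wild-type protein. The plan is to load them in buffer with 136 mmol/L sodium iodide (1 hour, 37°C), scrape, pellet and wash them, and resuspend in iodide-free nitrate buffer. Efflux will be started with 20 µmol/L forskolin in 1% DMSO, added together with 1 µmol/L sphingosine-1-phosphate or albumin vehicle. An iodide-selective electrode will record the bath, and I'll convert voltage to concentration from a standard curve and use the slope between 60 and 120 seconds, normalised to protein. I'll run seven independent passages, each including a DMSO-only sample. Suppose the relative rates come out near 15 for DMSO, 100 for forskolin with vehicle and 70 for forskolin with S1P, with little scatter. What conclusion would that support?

Let's first ask what carries the iodide. Efflux assays are usually run on attached monolayers and rely on intact membranes with low background permeability. Our scraped cells could leak, and they have their own anion pathways. But the DMSO sample has been through the same handling and gives only 15, against 100 with forskolin. Even abolishing that background could explain only half of the 30-point fall. BHK cells also have little native cAMP-activated anion conductance, so we can reasonably assign the forskolin response to the expressed CFTR. A CFTR inhibitor or parental cells would confirm that.

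The method also assumes that iodide remains inside during the measurement. Could S1P speed up efflux so much that the cells are running empty by 60 seconds, giving a lower slope? That would require most of the load to leave in the first minute, with the S1P trace rising well above the vehicle trace before flattening. It is an unlikely reading, and our recordings would show it plainly. Ordinary partial depletion would instead compress the difference between the groups. Since S1P arrives only after loading, it cannot have changed the starting supply.

Subtracting background, we have 85 with vehicle and 55 with S1P. The results would therefore support the conclusion that 1 µmol/L S1P acutely reduces forskolin-stimulated, CFTR-mediated iodide efflux by about 35%, or 30% before subtraction. They would not identify the mechanism, since lower cAMP, altered phosphorylation or gating, fewer surface channels or a changed driving force could each produce that reduction.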